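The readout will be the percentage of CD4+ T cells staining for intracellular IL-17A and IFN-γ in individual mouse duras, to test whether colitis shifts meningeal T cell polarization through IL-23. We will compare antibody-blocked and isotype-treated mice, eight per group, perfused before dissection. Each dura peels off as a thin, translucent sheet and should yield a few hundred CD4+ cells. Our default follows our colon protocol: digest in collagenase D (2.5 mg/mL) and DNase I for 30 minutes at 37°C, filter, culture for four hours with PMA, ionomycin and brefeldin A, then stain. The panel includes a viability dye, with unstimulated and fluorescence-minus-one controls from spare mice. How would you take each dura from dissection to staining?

Your colon protocol digests first because the tissue is thick, and it can afford the losses because cells are plentiful. Neither applies to a dura. If you start with 300 CD4+ cells and a third reach the cytometer, a 5% IL-17A population is five events. Counting noise alone would then be about 45% of each mouse's value, enough to obscure a moderate effect with eight per group. Pooling would raise counts but cost you independent replicates.

The enzyme is a lesser concern, since CD4 staining already has to survive that digest in your colon preparations. The order matters more. Digesting first puts a tiny number of freshly stressed cells through four hours of harsh stimulation, then requires another harvest. Your viability dye will exclude dead cells, but cannot restore lost events.

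Does stimulation need a suspension at all? PMA, ionomycin and brefeldin A are small, membrane-permeable molecules that should penetrate a sheet tens of micrometres thick early in the incubation. The T cells can therefore stay in the tissue until just before staining. The catch is that brefeldin A is reversible, so cytokine could escape during a warm digest without it. Better recovery is also an expectation, which is worth checking before you commit the cohort.

I would therefore stimulate first and digest afterwards. Peel each dura into its own well of cold complete medium, then incubate it intact with PMA, ionomycin and brefeldin A for four hours at 37°C. Digest for 30 minutes in your collagenase D and DNase I, keeping brefeldin A present. Filter once, rinse the mesh, and do the viability, surface and intracellular staining in one V-bottom well, acquiring the whole sample. Run this first on your spare mice to confirm adequate live CD4+ counts and clear cytokine staining.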